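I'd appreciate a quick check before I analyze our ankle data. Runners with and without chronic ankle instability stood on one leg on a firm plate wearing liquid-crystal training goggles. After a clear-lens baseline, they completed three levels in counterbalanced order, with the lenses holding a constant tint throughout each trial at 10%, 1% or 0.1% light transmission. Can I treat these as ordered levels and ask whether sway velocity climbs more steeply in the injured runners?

Yes, you can. Ordering becomes doubtful when goggles strobe and higher levels lengthen only the dark interval, because vision is then blocked for longer while the flicker slows. Your lenses hold a constant tint, so there is no flicker rate to change, and the levels form a true series of decreasing light.

Calculate each runner's change as 100 × (condition − baseline) / baseline. Fit a mixed model with group, log transmission and their interaction, including a random effect for runner. Check the fit as usual, then use the interaction to compare slopes.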